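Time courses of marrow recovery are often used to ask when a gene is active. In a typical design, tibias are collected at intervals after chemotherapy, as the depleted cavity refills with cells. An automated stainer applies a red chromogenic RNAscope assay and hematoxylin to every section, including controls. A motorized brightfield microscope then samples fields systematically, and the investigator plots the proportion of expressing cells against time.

Uniform staining does not guarantee uniform detection. As small cells repopulate the cavity, their densely stained nuclei can conceal sparse dots, while large, strongly labeled cells remain obvious. An apparent decline in expression may therefore reflect crowding.

The remedy is to read the same sections by fluorescence, which the red precipitate produces without further treatment. At every sampled position, acquire a TRITC/Cy3 image as well as the transmitted-light image. Hold the settings constant across time points and controls. Define cell boundaries by transmitted light and count puncta by fluorescence, excluding diffuse or green-emitting material. Choose thresholds at which less than 1% of negative-probe cells qualify, and accept an absence of signal only where a positive probe demonstrates RNA preservation.

The size of the bias has not been well established and should be calculated for each cell class and time point:

Missed fraction = cells positive only in fluorescence / all cells positive in fluorescence.

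Plot the curve from the fluorescence counts, and verify that its shape withstands small changes in threshold.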